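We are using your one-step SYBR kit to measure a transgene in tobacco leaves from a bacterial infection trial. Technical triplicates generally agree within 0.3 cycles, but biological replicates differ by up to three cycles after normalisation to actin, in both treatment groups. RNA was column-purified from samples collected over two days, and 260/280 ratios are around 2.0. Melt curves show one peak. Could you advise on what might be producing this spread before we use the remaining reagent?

The spread most likely arises in the samples or their preparation. Your tight triplicates and single melt peak argue against a problem with the qPCR itself, so please hold off on another full plate.

First, plot the raw actin and transgene Cq values separately, marking collection day, extraction batch and plant line. This uses no reagent and should help separate these causes:

- Transgene expression may really differ between plants. This is likeliest if actin is steady while the transgene varies in both groups. Independent lines, mixed zygosity or silencing can readily give an eightfold range, so check the plants' genotypes and compare within one homozygous line.
- Sampling may be responsible if values cluster by day or leaf position. Collect equivalent leaves at the same hour and time after inoculation, and freeze them immediately. For existing samples, include day in the analysis, provided both treatments were collected on each.
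- Actin may be unreliable if it varies by more than about a cycle at equal RNA input. Test EF1α and L25 or PP2A, and normalise to the geometric mean of two stable references.
- Genomic DNA may be contributing, since it survives column purification and an intronless transgene gives the same melt peak from DNA. Treat with DNase if a control without reverse transcriptase comes within about five cycles of the sample.
- RNA may be degraded or carry inhibitors, neither of which 260/280 reveals. Check a gel and the 260/230 ratio, and clean up or re-extract poor samples.

To conserve reagent, take the two highest and two lowest samples and run both assays in duplicate at the usual input, at a tenfold dilution, and without reverse transcriptase. Dilution should add about 3.3 cycles, and a clearly smaller shift indicates inhibition.

If these checks pass and a second reference agrees with actin, the variation is biological. Your remaining reagent is then best spent on more plants, run in duplicate.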